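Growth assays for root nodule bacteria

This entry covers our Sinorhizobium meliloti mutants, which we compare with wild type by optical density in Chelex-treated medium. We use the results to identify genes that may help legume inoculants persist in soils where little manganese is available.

The usual instinct is to leave out manganese alone, but 1 µM iron can hide a sensitive mutant.

1. Preculture and assay without manganese, iron or zinc, so supplements cannot conceal defects.
2. Return each separately at 1 µM. Evidence for masking is narrow, and this checks it locally.
3. Keep impaired mutants that manganese rescues, even when iron does too, since either may relieve the shortage.
4. Confirm that losing manganese importers worsens the defect relative to the importer-deficient parent, because omitting three metals cannot establish specificity.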